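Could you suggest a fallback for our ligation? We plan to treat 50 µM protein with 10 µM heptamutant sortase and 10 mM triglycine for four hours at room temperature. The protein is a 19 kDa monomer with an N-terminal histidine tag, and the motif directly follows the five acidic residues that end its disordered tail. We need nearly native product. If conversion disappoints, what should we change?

Your mixture is already generous, but the sequence leading into the motif was simply inherited. An enzyme can have free access to a site and still handle it poorly because of the residues on its border. Yours are acidic, and such a run may slow sortase, possibly by making it harder to seat the motif's leucine, though the cause is not established. You could spend several batches adjusting reagents while leaving that obstacle in place.

Change the construct, ideally now, because a flexible tail still needs separating from the motif when it ends in an acidic run. Put in one glycine, keep your conditions, and expect over 90% conversion within four hours. Confirm that with half-hourly intact masses. If the protein won't last so long, accept a ten-residue glycine-serine spacer, which should finish in 30 minutes.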